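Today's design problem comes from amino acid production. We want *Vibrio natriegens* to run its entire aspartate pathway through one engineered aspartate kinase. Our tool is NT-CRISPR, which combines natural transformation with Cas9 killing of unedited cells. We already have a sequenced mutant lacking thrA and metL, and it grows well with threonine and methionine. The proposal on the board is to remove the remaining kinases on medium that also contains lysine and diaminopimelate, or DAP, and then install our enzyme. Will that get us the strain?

Probably not, and the trouble lies in the order. Think about the cell that has just lost its final kinase. It can no longer make DAP, which it needs to cross-link its wall. You have put DAP in the agar, but this organism does not seem able to live on that supply, perhaps because it imports it poorly. Cas9 kills the unedited cells, the edited ones cannot grow, and you are left picking escapers. Allelic exchange would face the same biological obstacle.

Don't let our existing mutant reassure you. Its other kinases are still feeding DAP synthesis.

So install a kinase before you take the last one away. Begin with an inventory, because there are at least four, counting ThrA and MetL. Ahead of the final deletion, bring in an active kinase under a constitutive promoter, on either your production plasmid or a helper you can cure. Choose an origin and temporary marker that can coexist with the NT-CRISPR plasmid. Make sure the new copy contains neither the guide target nor the homology arms, or you will attack your own backup.

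Now edit on normal medium with added salt, selecting for both plasmids. Beside it, edit cells carrying an empty vector on the supplemented medium. If only the complemented cells give deletions, your editing works and feeding is the likely failure.

How do you recognize a mutant? It won't need DAP, so amplify from beyond the arms, sequence, and check every kinase locus. Then cure the editing plasmid, stop the antibiotics and follow plasmid retention for a fermentation's worth of generations. Any helper leaves only after its successor has arrived.

I should add that the warning comes from unsuccessful constructions in a single background, without transport measurements. The remedy is borrowed from general work on essential genes, and your side-by-side edit is how you test it.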